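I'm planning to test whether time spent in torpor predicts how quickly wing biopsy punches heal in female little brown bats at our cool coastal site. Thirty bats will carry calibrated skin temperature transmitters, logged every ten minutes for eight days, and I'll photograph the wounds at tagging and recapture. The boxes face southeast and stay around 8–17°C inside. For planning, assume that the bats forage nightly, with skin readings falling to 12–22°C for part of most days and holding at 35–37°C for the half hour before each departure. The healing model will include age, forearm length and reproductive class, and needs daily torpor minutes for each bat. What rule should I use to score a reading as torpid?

The expected readings fall into two well-separated groups, 12–22°C during daytime bouts and 35–37°C before departure. The question is whether anything between the bat's body and the daily total could put a reading in the wrong group.

Heat first has to reach the sensor, which also loses some to the air. In a cool box that could make a warm bat look colder, but the readings before departure show that the tags can register normal body warmth there. Morning sun on a southeast wall could warm a torpid bat passively, yet an interior that stays below about 17°C cannot lift her anywhere near 30°C. Warm neighbours might raise a reading somewhat, but the expected lows leave a wide margin.

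When she flies, moving air can chill the tag, and she may leave receiver range altogether. Those periods should not become torpor minutes, so I would score only time in the roost, including night returns. A shed tag would track box temperature indefinitely, but would give itself away by never rewarming.

Next the readings become minutes. Cooling and rewarming pass through the gap between the groups, so moving the cutoff a few degrees should shift only a few readings per bout. That seems small beside bouts lasting hours. Individual thresholds would add little when departure temperatures span just two degrees, and an elaborate model involving ambient temperature has no clear ambiguity to resolve. A very low cutoff such as 20°C would, however, miss real torpor.

I would score a roosting bat as torpid whenever skin temperature is below 30°C for at least two consecutive readings, counting ten minutes for every reading in the run and leaving signal gaps as missing. My one check would be to inspect each trace for the evening return to 35–37°C, discarding data after the last normal rewarming if a tag appears detached. I am fairly confident that this simple rule will rank the bats correctly by time spent torpid, given the temperatures you expect.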